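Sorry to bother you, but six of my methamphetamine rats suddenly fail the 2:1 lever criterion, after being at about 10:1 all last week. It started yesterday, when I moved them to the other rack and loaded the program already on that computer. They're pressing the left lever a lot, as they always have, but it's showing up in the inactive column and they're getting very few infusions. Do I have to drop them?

No, don't drop them. Almost certainly the new rack treats the right lever as active, while your rats are still correctly pressing the left one they learned. Either that computer's program assigns the levers differently or the lever cables are swapped. Fix it before their next session, because at the moment they are effectively in extinction on the left and being rewarded for switching.

1. With the chambers empty and the lines running into a tube, start the program and press each lever by hand. Note which column counts it and which lever triggers the pump and cue light.
2. Compare the program with the one on your original computer, even if the names match. If the active side differs, copy your version over under a new name or set the side to left. If the assignments match, check the cables and the input mapping. Ask whoever shares the rack before changing these, since their rats may depend on that arrangement.
3. Check the ratio, timeout, cues, session length and infusion duration too, along with pump speed and syringe size, as any difference in delivery changes the dose.
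4. Retest all six boxes by hand, confirming that left presses count as active and deliver the right volume. If you can't sort it out in time, go back to the original rack or skip a day.

After only a session or two, I'd expect them to return to their usual ratio within a few days. You may see some extra pressing on both levers at first. Wait for about three stable sessions before any testing, and check catheter patency in any rat that doesn't recover.

Keep the affected data, record it as a lever assignment error, leave it out of the criterion calculation, and let your supervisor know. Don't simply swap the columns, because the rats really did go unrewarded. It's an easy mistake to make, and you were right to ask before excluding them.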